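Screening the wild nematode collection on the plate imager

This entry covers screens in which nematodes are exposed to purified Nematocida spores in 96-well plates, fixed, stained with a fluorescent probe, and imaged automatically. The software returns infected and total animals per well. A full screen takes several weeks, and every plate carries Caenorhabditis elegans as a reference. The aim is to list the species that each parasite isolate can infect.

Load screening plates with spores purified that day and never frozen. One frozen lot would make plates easier to compare, but storage at −80°C can remove its ability to infect marginal hosts even while the reference wells stay positive.

1. Keep the parasite in live worms, and synchronize test larvae for purification day, so that spores never wait for hosts.
2. Purify, filter, count, and dispense in one session. Filtering removes source worms and eggs that could be scored as test animals. Keep any time on ice brief, because no safe storage period is known.
3. Dose all species equally from that suspension, so that wells are comparable. Include reference wells to reveal outright failure and spore-free wells to reveal contamination or background staining.
4. Run about three rounds. Purify again and repeat both controls for every round or staggered group, since leftovers may have weakened.
5. Include two or more strains per species and a higher dose, because a single strain or dose can miss weak susceptibility.
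6. Fix after about 72 hours at 23°C and score meronts and spores. Keep a duplicate plate until 120 hours to catch slow infections.
7. Save spore age and storage history with the counts. Accept positives from thawed spores, but rerun their negatives fresh, since no imager can detect an infection that never began.
8. List species infected only by fresh spores as weakly susceptible. For zero among n animals, write "no infection detected" with the conditions and a 95% upper bound of about 3/n. That bound describes only the inoculum used.

The evidence behind this rule is sparse, and nobody has established whether freezing or ageing is responsible, or whether extra spores compensate. To assess frozen stock, test one preparation fresh and after the intended storage time, with identical doses and strains. Include the least susceptible host that fresh spores infect, and make it your sensitivity control thereafter.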